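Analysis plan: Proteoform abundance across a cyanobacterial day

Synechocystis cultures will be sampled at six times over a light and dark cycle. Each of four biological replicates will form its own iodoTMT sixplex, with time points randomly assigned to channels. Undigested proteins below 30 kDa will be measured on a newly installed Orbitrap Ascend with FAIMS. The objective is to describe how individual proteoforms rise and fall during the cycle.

Each precursor will receive a 25% CID scan for identification and an 80% HCD scan for quantification, because sequencing energies liberate few reporters from intact proteins. Stepped HCD at 30/40/50% alone could leave about three quarters of cysteine-containing identifications without a complete time series, despite accurate ratios elsewhere. We accept about 30% fewer identifications in return for roughly doubled completeness.

Yield per sixplex will be projected as identifications × cysteine-containing fraction × completeness, provisionally using 0.4 and 0.6 for the two fractions. Fewer proteoforms will be complete in all four sets. Because these values are not established across instruments, a pilot will replace them before the main acquisition. A separate mixture of one proteome at known ratios and another at equal ratios will assess compression.

Acquisition will use 2 m/z isolation and stepped FAIMS voltages. Reporter intensities will be combined over all scans within 10 ppm of deconvolved precursor mass and 30 seconds. Only cysteine-containing proteoforms with all six time points will enter the temporal analysis.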